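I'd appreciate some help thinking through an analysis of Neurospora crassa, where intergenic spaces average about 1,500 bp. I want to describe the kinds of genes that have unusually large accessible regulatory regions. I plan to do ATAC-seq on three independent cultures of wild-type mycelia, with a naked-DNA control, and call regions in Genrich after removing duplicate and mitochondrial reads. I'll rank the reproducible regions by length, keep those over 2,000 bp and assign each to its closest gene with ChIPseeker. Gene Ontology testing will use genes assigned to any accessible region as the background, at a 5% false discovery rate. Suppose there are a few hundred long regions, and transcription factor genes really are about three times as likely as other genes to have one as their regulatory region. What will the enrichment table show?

The first thing I'd check is whether assignment errors cancel between your list and its background. They won't entirely, because a region over 2,000 bp is more likely than a short one to approach two promoters, and ChIPseeker will pick just one. But picking the neighbour usually substitutes a functionally unrelated gene, which dilutes a real signal and seldom creates a coherent false one. If a quarter of assignments were wrong, threefold enrichment would fall to roughly 2.5-fold, and even with half wrong it would be about twofold. Erasing it would require most assignments to fail, which is unlikely when accessible regions generally lie just upstream of their targets.

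The other difference is that long regions need room, so your list will favour genes with large upstream spaces, and your background doesn't match for that. Here, though, having that space is part of the trait you want to describe. It would matter if you claimed an effect independent of intergenic length. Your background sensibly accounts for having a detectable region at all, although it will trim the enrichment somewhat if transcription factors are also more likely to have any peak.

For a rough sense of scale, take 300 genes and suppose transcription factors make up 4% of the background. You would expect 12 by chance, about 33 with perfect assignment and about 28 with a quarter misassigned. That last count gives a p-value of roughly 0.0001 or less, which should normally survive correction, although sparse GO annotation would narrow the margin.

Your table will most likely show transcription factor terms significantly enriched, at around two- to threefold. Expect overlapping entries such as DNA-binding transcription factor activity, regulation of transcription and probably zinc ion binding, reflecting the fungal zinc-cluster family. They represent largely the same genes, so report them as one finding.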